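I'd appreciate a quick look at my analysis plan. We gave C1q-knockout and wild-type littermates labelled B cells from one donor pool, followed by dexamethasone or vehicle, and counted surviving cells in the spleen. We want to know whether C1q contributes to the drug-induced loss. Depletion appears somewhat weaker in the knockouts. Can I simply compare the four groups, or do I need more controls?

Your four groups are the right comparison. Extra antibody controls become necessary when an agent must bind the recipient's circulating IgG before it can act, as protein A does. A knockout with different antibodies then effectively receives a different treatment. Dexamethasone enters cells and acts through the glucocorticoid receptor, so that concern doesn't apply and you have no reason to supplement IgG.

For each treated mouse, calculate depletion as 1 − (live labelled-cell recovery / mean vehicle recovery for that genotype). Use absolute counts, since the steroid also shrinks other lymphocyte populations and will distort percentages. Exclude apoptotic cells from the live gate, because C1q helps clear dying cells and lingering ones could be counted as survivors.

Report the difference between genotypes with a confidence interval, treating each mouse as one observation and including the uncertainty in the vehicle means. If the interval clearly supports weaker depletion in the knockouts, you have evidence that host C1q contributes in this assay. If it spans both zero and a meaningful difference, report the result as inconclusive.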